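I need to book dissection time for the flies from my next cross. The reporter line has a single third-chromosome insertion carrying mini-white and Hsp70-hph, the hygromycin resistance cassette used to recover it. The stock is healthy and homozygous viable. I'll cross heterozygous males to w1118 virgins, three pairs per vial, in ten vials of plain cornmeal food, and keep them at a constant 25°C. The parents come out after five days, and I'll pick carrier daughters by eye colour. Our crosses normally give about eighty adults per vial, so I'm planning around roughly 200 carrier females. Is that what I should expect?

Ten vials at eighty adults each give 800 flies. Half should be female, and half of those should inherit the paternal third chromosome carrying the insertion, which makes 200. I then ask whether anything would remove carriers or make them hard to recognise.

The Hsp70 promoter has some basal activity, but a constant 25°C is no heat shock, and the resistance enzyme has no hygromycin to act on in plain food. There is therefore no drug selection to kill noncarriers, and no detoxification by carriers to change their siblings' survival. A serious cost of the insertion itself seems unlikely in heterozygotes when the homozygous stock is healthy.

The larvae will churn the food and compete more as each vial ages, which could penalise a slightly slower genotype. Three pairs laying for five days is a modest density, though, and the usual yield of eighty should already reflect those conditions. Removing the parents on day five keeps them out of the count, since progeny won't start emerging until about day ten.

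For scoring, one copy of mini-white can give pale eyes in newly emerged females, but the pigment deepens with age and is normally easy to distinguish from white. The fathers' X chromosome needs to carry a white mutation, as I would expect in a line followed by mini-white, so noncarrier daughters should have white eyes.

I find no good reason to depart from the Mendelian expectation, and I am confident that roughly 200 carrier females is the right planning figure. Segregation alone gives a standard deviation of about twelve, and differences in vial yield will widen that somewhat. I would book the dissections as planned, for flies emerging over about days ten to sixteen.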